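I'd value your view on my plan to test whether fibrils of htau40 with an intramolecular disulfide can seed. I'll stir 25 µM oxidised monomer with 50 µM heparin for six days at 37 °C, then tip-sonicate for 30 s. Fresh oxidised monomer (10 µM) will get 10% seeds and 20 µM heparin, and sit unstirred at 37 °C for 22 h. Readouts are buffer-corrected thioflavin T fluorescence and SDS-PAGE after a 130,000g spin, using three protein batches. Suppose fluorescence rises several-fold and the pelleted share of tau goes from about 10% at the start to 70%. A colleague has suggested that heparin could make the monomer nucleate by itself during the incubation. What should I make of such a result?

If I imagine this result misleading me, the likeliest culprit is the one your colleague names. Neither buffer correction nor the starting pellet reveals what monomer and heparin would do alone, and both readouts would register spontaneous fibrils just as they do seeded ones.

How much would that take? The seeds explain the initial 10%, so reaching 70% means that roughly 6 to 7 µM of the 10 µM monomer has converted within 22 h. Full-length tau nucleates slowly without agitation, and the intramolecular disulfide constrains the repeat region in a way that hinders assembly further. Your seed preparation uses two and a half times the concentration, stirring and six days. Spontaneous assembly might contribute a little under the much gentler assay conditions, but I find it unlikely to consume most of the protein overnight. Sonicated fibrils, meanwhile, supply many ends that can grow immediately.

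Could I be seeing only the added seeds, or amorphous precipitate? Seeds cannot supply seven times their own mass, and a several-fold thioflavin rise alongside the pellet favours amyloid growth.

I would read the result as good evidence that these fibrils seed oxidised htau40, recruiting about two-thirds of the added monomer. A parallel tube of monomer and heparin without seeds is a cheap way to quantify the background and answer your colleague directly, and I expect it to remain mostly soluble with little fluorescence at 22 h.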